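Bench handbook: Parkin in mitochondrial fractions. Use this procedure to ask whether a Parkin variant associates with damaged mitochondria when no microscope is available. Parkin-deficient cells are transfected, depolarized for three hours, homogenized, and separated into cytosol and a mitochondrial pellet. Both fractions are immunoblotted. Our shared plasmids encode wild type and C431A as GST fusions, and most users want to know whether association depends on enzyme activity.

Pellet signal reflects the tag's oligomeric state as well as catalysis, because dimeric GST lets dead Parkin accumulate on phospho-ubiquitin without ubiquitination feedback.

1. Run both genotypes with HA and with GST, since wild type alone cannot expose rescue by the tag.
2. Subtract each construct's vehicle pellet fraction to remove background sedimentation.
3. Include GST-C431A with A320R, which disrupts phospho-ubiquitin binding and should abolish rescue.
4. Judge catalytic dependence from the HA pair, because HA does not self-associate.

The evidence comes from imaging overexpressed protein, so confirm that rescue survives fractionation.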